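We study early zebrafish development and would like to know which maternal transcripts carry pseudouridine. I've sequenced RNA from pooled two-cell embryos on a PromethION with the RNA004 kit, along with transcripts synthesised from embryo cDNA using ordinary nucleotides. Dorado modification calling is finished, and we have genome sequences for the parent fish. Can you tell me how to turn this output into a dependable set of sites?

Resist confirming sites through U-to-C errors. Your kit's basecalling can leave next to none at true pseudouridines. Keep Cs out of the modified tally too, since polymorphisms produce them.

After masking parental variants, take positions with 20 or more reference-matching reads labelled modified or canonical. Calculate the share modified, subtract the share falsely called for that centred 9-mer in your synthetic transcripts under identical settings, and rank those reaching 20%. High confidence needs independent backing, such as embryo chemical mapping. Success varies by lab, so benchmark priority contexts on modified and unmodified oligonucleotides.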